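When a measurement responds to two things, a group well supplied with one can seem to excel in the other.

Take an enzyme that cuts pectin. It works faster on a highly methylated product, so you announce a preference for methylation. But commercial pectins also differ in chain length, and shorter ones are often cut faster. That link is only correlational, yet your preference may just reflect fragmentation.

Or take disease genes, which look unusually connected beside random genes in an interaction network. They concentrate in biological functions that have unusual connections anyway. Choose controls with the same functions and the gap usually narrows. In both cases, the groups came with an extra difference attached.

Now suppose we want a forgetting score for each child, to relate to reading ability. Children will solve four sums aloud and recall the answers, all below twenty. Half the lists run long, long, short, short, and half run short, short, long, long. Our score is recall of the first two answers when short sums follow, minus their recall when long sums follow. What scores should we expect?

Notice that swapping the order changes both the treatment and the items being scored, so any difference between those items enters the subtraction. Delay is our methylation, or our disease label. The sum that produced each answer is our chain length, or gene function.

The analogy can't give you the direction. For that you need a fact: children remember the results of multi-step sums less well, even with position balanced, although those steps end before retention starts. Our brief delay gets all the hard answers. Expect scores that are too low, possibly negative, making forgetful children look resistant to delay.

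So measure that cost in its own right. Add all-short and all-long lists, giving each opening pair both endings, and counterbalance orders across sessions. Hold the ending constant to estimate the long-sum cost. Then hold the opening constant, compare endings position by position, and use that difference as your forgetting score.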